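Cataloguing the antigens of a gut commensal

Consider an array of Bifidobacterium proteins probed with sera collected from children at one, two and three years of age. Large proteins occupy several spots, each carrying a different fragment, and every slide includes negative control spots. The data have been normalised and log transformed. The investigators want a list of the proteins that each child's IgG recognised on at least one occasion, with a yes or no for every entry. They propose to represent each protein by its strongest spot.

The proposal suits the task. The strongest spot becomes misleading when it is used to measure change with age, because a region that is high from the outset can conceal rising responses elsewhere in the protein. Although these sera span three ages, the catalogue asks only whether binding ever occurred. One convincingly bound fragment answers that question, even if its signal is flat or at the top of the scale. Proceed in the usual way.

1. Inspect the slide images and exclude spots spoiled by dust, scratches or printing faults. A maximum is sensitive to a single bright artefact, so this step deserves care.
2. For each serum and protein, take the largest normalised log signal among the fragments. A protein printed as one spot keeps that spot's value.
3. Set a positivity threshold from the negative controls before looking at which proteins pass. Remember that a protein with many fragments, tested at three visits, has more chances to cross a lenient threshold by accident.
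4. Enter a yes for a child when the protein's score exceeds the threshold at any visit. Note missing visits, since they reduce the opportunity to detect binding.
5. Record which fragment supported each positive call, and repeat borderline measurements where serum allows.
6. Retain fragments that are bright in nearly every sample, as these may be the most commonly recognised regions. If their specificity is in doubt, probe the array with human monoclonal antibodies against unrelated targets. A lack of binding argues against nonspecific antibody capture.

Present the result as a table of children by proteins, together with the proportion of children recognising each protein. There is no reason to average the fragments for this purpose. Silent regions would dilute a real, localised response and could push a recognised protein below the threshold.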